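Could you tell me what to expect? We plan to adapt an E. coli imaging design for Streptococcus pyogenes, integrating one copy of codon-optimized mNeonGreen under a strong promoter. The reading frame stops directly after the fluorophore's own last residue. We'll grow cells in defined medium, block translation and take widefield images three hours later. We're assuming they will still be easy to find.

A reporter design moved between species makes me look for anything that shortens the protein's life, since faster removal also lowers the starting signal, sometimes unexpectedly far. In S. pyogenes, the customary ASV degradation tag leaves single-copy mNeonGreen almost invisible, for unknown reasons. People imaging shutdown do better with LDD, which stays visible and roughly halves in three hours.

That penalty requires a tag, however, and your protein ends without one. Expect bright cells that retain roughly four-fifths of their fluorescence three hours after the block. Build it as drawn, and start with your 100× objective and exposures of about 300 ms.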